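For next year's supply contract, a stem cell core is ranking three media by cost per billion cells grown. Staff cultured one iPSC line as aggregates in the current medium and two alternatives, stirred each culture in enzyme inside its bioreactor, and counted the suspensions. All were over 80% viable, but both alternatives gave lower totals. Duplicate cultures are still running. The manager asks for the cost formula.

A harvest count arises from growth followed by dissociation, during which lysed cells vanish from both count and viability. Thus harvested cells H = R × N, where N is cells grown. In unfamiliar media, recovery R can fall to a third, tripling apparent cost.

Estimate N by digesting a well-mixed pre-harvest sample from each duplicate, unstirred, for equal time: N = cells in sample × remaining culture volume / withdrawn volume. Report cost × 10⁹/N alongside R = H/N. Low R suggests medium-dependent shear sensitivity, which you should test with gentler harvesting before signing.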